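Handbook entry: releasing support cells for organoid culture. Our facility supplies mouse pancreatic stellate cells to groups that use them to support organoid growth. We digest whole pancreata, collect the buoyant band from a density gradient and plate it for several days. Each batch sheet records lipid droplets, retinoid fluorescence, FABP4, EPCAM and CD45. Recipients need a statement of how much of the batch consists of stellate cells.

1. Measure mesothelium before stating purity. These cells cover the pancreas, can enter the same band and may form roughly a third of a batch that passes every listed check. Evidence for that figure is thin, so obtain your own.
2. Sample at the age of delivery, because culture can shift the proportions.
3. Co-stain for SCA1 (fibroblasts) and GPM6A (mesothelium). Divide each count by all nucleated cells so that unstained contaminants are included.
4. Confirm by qPCR, comparing mesothelial Msln and Upk1b with fibroblast Dpt and Ly6a, since staining and RNA can give different estimates.
5. If mesothelium is appreciable, sort retinoid-positive, F4/80-negative, SCA1-positive cells. SCA1 provides the essential separation. Exclude CD31 and CD45 too, because endothelium and some leukocytes carry SCA1.
6. Repeat both assays to verify the sort. Msln and Upk1b should drop sharply while Dpt remains. At least 90% SCA1-positive fibroblasts and under 5% GPM6A-positive cells is a reasonable, though unvalidated, release standard.
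7. Compare Acta2 in sorted and unsorted cultures, since sorting may activate the cells.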